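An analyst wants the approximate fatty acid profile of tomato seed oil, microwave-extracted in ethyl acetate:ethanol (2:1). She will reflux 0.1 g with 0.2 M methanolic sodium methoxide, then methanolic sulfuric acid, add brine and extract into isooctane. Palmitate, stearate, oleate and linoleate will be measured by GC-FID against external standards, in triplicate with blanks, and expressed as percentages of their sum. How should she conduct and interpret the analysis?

The fatty acids begin mainly in triglycerides, which ethyl acetate:ethanol dissolves well, along with some phospholipids and free acids. Oil left in the seed lowers yield but should barely change the proportions. Methoxide converts glycerides to methyl esters and free acids to soaps, and the acid step then methylates those too, provided the acid exceeds the base. Brine drives all four esters into isooctane with similar efficiency, leaving glycerol and salts behind.

Residual extraction solvent could divert some fatty acids into ethyl esters, which elute separately. After evaporation, however, a few milligrams of solvent would compete with grams of methanol, and the small loss would affect all four acids similarly.

The last loss occurs in the calculation, where other fatty acids go uncounted. These would need to make up a tenth or more of the total to matter much for an approximate profile. In tomato seed oil, the chosen four account for roughly 95% or more, the remainder being mainly linolenate with a little palmitoleate and arachidate. Omitting 4% would merely turn a true 54% linoleate into about 56%.

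She can proceed as planned, evaporating the solvent before weighing, calibrating each methyl ester separately and confirming that stearate and oleate resolve on a polar column. She should expect roughly 50–60% linoleate, 20–25% oleate, 12–16% palmitate and 4–7% stearate. Reported as percentages of the four measured acids, these give a sound approximate profile, slightly above each acid's share of total fatty acids.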